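Many weak contacts can make a supposedly inert material an effective binder.

Bare lipid vesicles, used to mimic cells, can pick up antibody fragments carrying aromatic groups even when the antibody's target is missing. Exposed oily sites are probably responsible, and targeted binding looks stronger than it is.

Agarose, spread over filtered microbes before fluorescent labelling, raises the background until weakly labelled cells are missed. Dye retention is a possible explanation. In each case, the support seems to contribute signal by collecting the probe.

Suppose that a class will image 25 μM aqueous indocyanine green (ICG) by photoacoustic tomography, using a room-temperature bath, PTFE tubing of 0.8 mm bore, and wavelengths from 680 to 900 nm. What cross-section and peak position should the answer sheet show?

Once again, a dilute probe meets plenty of surface, and both are imaged together.

| Support | Probe | Misleading signal |
|---|---|---|
| Vesicle | Antibody fragment | Binding without a target |
| Agarose | Fluorescent dye | Bright background |
| PTFE | ICG | Wall-bound dye taken as dissolved |

The comparison suggests a bright rim, but the spectral change has to be learned. ICG adsorbed on PTFE appears to aggregate. The answer sheet should show a ring and a peak near 800 nm, against 780 nm in a cuvette, with the two bands closer in height.

To distinguish this from scanner error, run water and absorbance-matched copper and nickel sulfate in identical tubes. The sulfates should appear as filled discs. After calibration on copper, nickel should match its cuvette spectrum while ICG remains shifted.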